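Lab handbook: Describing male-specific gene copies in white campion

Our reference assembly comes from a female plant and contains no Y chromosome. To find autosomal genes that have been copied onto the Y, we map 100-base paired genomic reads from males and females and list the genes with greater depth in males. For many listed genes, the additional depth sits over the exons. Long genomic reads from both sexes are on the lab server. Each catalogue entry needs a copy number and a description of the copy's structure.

Do not enter "retrocopy" on the strength of exon-only depth. A complete copy gives the same profile when its exons are conserved and its introns have changed too much for short reads to align.

1. Divide each plant's depth by its genome-wide mean to remove differences in sequencing effort. Calculate the male-to-female ratio R separately for exons and introns.

2. Estimate extra copies as 2R − 2 for a single-copy diploid locus. Use the exons, because intronic reads may have been lost. Check female depth, since poor coverage there inflates R.

3. Map long reads from both sexes with a genomic aligner, because long alignments can carry through divergent introns. Male excess across the whole gene, with many more variants in introns, indicates a complete duplicate. This suggests an older copy with exons under purifying selection, but does not show function.

4. Realign candidate long reads, including clipped and unmapped ones, with a splice-aware aligner such as GMAP. Never skip this because step 3 showed no excess. Standard NGM-LR or BLASR settings can miss reads that lack introns. Genomic reads joining exons directly support a retrocopy. Keep this pass separate, since it can leave most ordinary genomic reads unmapped.

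5. For plants with only short reads, seek male-specific exon-exon junctions. Assemble clipped ends and unmapped mates to see whether they enter the next exon or a divergent intron. Clipping and sharp depth boundaries fit either structure. These checks rest on reasoning, so prefer comparing read types.

6. Confirm that the structure explains all alignments and recurs in other males. Without structural evidence, enter "exons amplified, consistent with retrocopies or complete copies with introns too divergent to align."

Both errors are known from examples in one group of fishes. Their frequency and the divergence required are unmeasured, so inspect the reads for each campion gene.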